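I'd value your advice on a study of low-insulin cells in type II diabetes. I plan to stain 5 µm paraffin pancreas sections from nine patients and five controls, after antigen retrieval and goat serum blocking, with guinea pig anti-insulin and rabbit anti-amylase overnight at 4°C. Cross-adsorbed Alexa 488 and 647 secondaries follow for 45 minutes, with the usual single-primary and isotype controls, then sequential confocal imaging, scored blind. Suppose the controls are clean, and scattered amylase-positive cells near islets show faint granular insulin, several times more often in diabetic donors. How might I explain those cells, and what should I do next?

I first wonder whether faint green granules could be lipofuscin, zymogen autofluorescence or antibody cross-reaction. To explain these cells, that signal would have to appear without anti-insulin too, so clean controls on the diabetic tissue largely dispose of it. Sequential imaging of such well-separated dyes makes bleed-through unlikely, and general acinar stickiness wouldn't pick out scattered cells.

Could a sliver of β-cell overlie an acinar cell? In 5 µm that will happen occasionally, but confocal sectioning limits it, and diabetic donors generally have fewer β-cells to overlap. Insulin taken up from nearby islets is also conceivable, though it fits less well with granular staining in isolated cells.

So I'd read these as probably real cells containing both amylase and a little insulin, enriched in diabetes. They could be acinar cells switching on insulin or β-cells losing their identity and acquiring amylase, and fixed sections can't give the direction. Next I'd take z-stacks with a membrane marker to confirm single cells, then use C-peptide staining and INS in situ hybridisation to establish local synthesis. NKX6.1, PDX1, chromogranin A and PTF1A or trypsin would show which programme dominates. I'd express counts per donor, relative to the peri-islet acinar cells examined.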